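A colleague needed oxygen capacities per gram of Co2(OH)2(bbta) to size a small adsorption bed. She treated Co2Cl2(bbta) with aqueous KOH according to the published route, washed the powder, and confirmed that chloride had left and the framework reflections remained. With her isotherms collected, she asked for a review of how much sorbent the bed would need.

The bed calculation assumes that everything she weighed was framework, and neither check establishes that. KOH can produce significant Co(OH)2, probably by stripping cobalt from the linker. If a tenth of a sample is nonporous, its capacity reads about a tenth low.

Before sizing anything, she should make a batch with weak base in large excess. She should soak desolvated Co2Cl2(bbta) in 1 M aqueous ammonia, at 1 mL per mg, for 24 hours at room temperature, then filter and repeat twice with fresh solution. This supplies hydroxide steadily at low concentration and carries chloride away.

Next come three days in water, changed daily, or longer if the liquid stays basic. After filtering and rinsing with methanol, she should activate the solid under vacuum at 160 °C for 12 hours and keep it under nitrogen.

Results differ between laboratories, so she should examine both batches for Co(OH)2 reflections near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Diffraction misses amorphous material, so she should also compare their oxygen uptakes.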